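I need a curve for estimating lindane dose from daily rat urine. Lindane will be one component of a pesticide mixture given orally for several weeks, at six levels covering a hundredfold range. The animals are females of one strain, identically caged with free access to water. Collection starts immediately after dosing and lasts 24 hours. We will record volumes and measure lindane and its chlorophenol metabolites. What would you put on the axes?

Put dose on the horizontal axis and concentration in ng/mL on the vertical, with one curve per analyte. It is tempting to use daily amount because it corrects for dilution. Under your conditions, though, most polar metabolites gain just a few hundredths of R², while parent compounds and some metabolites are reported to fit less well. Lindane itself could end up with a poorer curve.

Let your data identify any exceptions, using per-kilogram volumes and amounts if body weights vary.

1. Graph volume against dose. If it rises or falls, provide both curves, since multiplying changes the signal.
2. If it is flat, express log concentration and log volume as deviations from their dose-group means. Regress the concentration deviations on the volume deviations.
3. Try amount first when the slope's whole interval lies below −0.5. When it straddles that value, keep amount as a secondary check.

Before inverting a curve, inspect rank correlation and overlap between adjacent levels, because some analytes track dose poorly on either scale. Unless an analyte clearly earns the switch, estimate lindane dose from its concentration curve.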